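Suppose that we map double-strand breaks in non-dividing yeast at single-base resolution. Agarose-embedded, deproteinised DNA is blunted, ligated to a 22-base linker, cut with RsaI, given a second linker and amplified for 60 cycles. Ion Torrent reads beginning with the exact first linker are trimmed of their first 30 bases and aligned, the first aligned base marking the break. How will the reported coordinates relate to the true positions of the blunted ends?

Your 60 cycles are worth considering first. The reaction will probably plateau after roughly 25 to 35 effective doublings, so duplicates and some chimeras are likely, distorting read counts. Substitutions, at roughly one per 10,000 bases per doubling or less, would affect only a few per cent of junction regions and rarely move an alignment. Ion Torrent indels, at roughly 1% per base, could shift a minority of reads by a base or so, but requiring an exact linker removes errors within it. None of this should displace most ends.

The trimming has a much larger effect. Your reads begin with a 22-base linker, so base 23 is the first genomic base at the blunted end. Removing 30 bases discards the linker plus eight genomic bases, and alignment starts at the ninth.

The reported coordinates will therefore lie eight bases inside the sequenced fragment: eight too high for plus-strand reads and eight too low for minus-strand reads. The two sides of one blunt break would appear an extra 16 bases apart, and any apparent break motif would be read from the wrong place. Trim exactly 22 bases, or subtract eight from plus-strand and add eight to minus-strand 5′ coordinates. A known blunt restriction cut will confirm the correction.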